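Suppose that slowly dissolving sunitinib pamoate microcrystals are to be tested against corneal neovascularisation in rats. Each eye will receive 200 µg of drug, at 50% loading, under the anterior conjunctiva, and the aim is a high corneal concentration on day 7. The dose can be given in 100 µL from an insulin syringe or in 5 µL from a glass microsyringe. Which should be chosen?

The options contain the same material but distribute it over different areas. Where absorption competes with removal, added area serves both processes, so wider coverage need not improve delivery.

In this case, absorption means entry into the eye, and removal means uptake by the blood and lymph vessels of the conjunctiva. The larger bleb probably exposes the crystals to more of those vessels, and may also reflux. Geometry alone cannot say which process gains more. For this formulation, the limited evidence favours the compact deposit, so an investigator who chose 100 µL for its coverage would risk underestimating the treatment.

Choose 5 µL. At a fixed dose, a concentrated injection of these crystals can leave several times more drug in the retina after a week, and the cornea benefits too. Plan provisionally on a corneal advantage of about threefold.

To check feasibility, divide the dose by the product of the loading fraction and the highest injectable solids concentration. At 80 mg/mL, this is 200 µg ÷ (0.5 × 80 µg/µL), or 5 µL. Resuspend just before loading, and assay a few test shots, because one missing microlitre is a fifth of the dose. Keep the deposit anterior and note any fluid that returns along the needle track.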